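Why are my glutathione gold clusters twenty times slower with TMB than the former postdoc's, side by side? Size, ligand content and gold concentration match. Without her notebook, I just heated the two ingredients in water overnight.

My best bet is that she added base before heating. Gold salt and glutathione alone sit near pH 2, and growing the clusters near pH 10 can speed up TMB oxidation enough to explain your whole gap, with little change in size or ligand content. Gold oxidation state or ligand bonding may be responsible, but the mechanism is uncertain.

To check, make two small batches with 2 mM HAuCl₄ and 3 mM glutathione. Leave one unadjusted and bring the other to pH 10 with about seven equivalents of NaOH per gold, confirming the pH. Heat both at 70 °C for 24 hours, wash them identically and compare with hers at equal gold.

Meanwhile, spin both existing stocks through rinsed 3 kDa filters, keep the first filtrates, and wash the clusters three or four times. Assay each at equal gold, alone and with the other's filtrate, and run both filtrates alone. The results separate the other causes:

1. Your solution contains an inhibitor. Residual glutathione blocks the surface, consumes peroxide and reduces blue TMB back to colorless. Washing will speed yours up, and your filtrate will slow hers. A lag before the color appears is another clue. Add routine ultrafiltration, or dialyze for a day with several water changes. Check the final assay pH too, since your crude stock is quite acidic.

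2. Her stock contains an extra catalyst or oxidant. If her filtrate is active or washing slows her clusters, suspect trace iron, copper or unreacted gold salt. Color without peroxide points toward gold salt, and suppression by EDTA toward metal contamination. ICP-MS would also reveal a dopant such as platinum, which washing won't remove.

3. The surfaces differ for another reason. If the gap survives washing and alkaline synthesis, consider aging or heating time. Compare emission spectra, and XPS if available, then vary the heating time in small batches.

Keep the readout acidic however the clusters were grown. Compare initial rates at 652 nm, starting with 0.2 M acetate at pH 4, 0.5 mM TMB and 50 mM fresh peroxide. Use her stock sparingly, and send her a message asking about NaOH, cleanup and other additives. If nothing closes the gap and you just need activity, try deliberate platinum doping or use HRP.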